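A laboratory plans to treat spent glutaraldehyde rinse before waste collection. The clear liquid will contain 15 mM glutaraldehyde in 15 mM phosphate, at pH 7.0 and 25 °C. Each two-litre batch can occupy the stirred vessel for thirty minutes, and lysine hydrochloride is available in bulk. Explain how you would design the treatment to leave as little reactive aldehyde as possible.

**Model answer.** The task invites maximum input to meet a deadline. However, stronger input can delay a response if it also strengthens an opposing process. A heat-activated gene starts replication in fly salivary glands more promptly at 35 °C than at 37 °C, probably because greater heat temporarily shuts down transcription.

Here the likely opposing influence is salt, delivered in step with the amine. Heavy dosing could therefore waste reagent and leave more aldehyde at emptying time.

In this mixture, colour formation peaks in speed near 50 mM lysine hydrochloride, and is slower at 200 mM than at 20 mM. I would test small portions at 20, 50, 100, 150 and 200 mM, maintaining pH 7.0. Another portion, with 50 mM and 150 mM NaCl, would show whether salt contributes. I would follow absorbance at 437 nm for thirty minutes, keeping speed distinct from 24-hour conversion. Because colourless products go unseen, I would also assay aldehyde directly at thirty minutes, and let that result choose the dose if the two disagree.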